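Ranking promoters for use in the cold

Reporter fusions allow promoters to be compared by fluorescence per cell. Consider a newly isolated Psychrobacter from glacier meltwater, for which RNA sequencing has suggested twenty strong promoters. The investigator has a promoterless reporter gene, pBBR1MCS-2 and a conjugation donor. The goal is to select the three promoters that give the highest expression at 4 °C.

The ranking requires a backbone that the isolate maintains. Although called broad-host-range, pBBR1 sometimes cannot replicate in Psychrobacter, so all twenty fusions could yield nothing to measure. Begin with a shuttle containing a native Psychrobacter replication module. Transfer it empty into the isolate, recover it intact, and measure the fraction of colonies still resistant after unselected growth for the assay's duration. Only then build and rank the fusions. Reports on plain pBBR1 conflict, and at least one strain accepts it, so test it in parallel if you would prefer to use it.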